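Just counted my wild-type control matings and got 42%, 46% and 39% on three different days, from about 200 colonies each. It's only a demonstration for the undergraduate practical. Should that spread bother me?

No, that spread is just what you'd expect from counting. With 200 colonies and a mean of about 42%, sampling alone gives a standard deviation of roughly 3.5 percentage points, and all three results lie within about that distance of the mean. Your protocol is ready to use.

For the practical:

- Tell students to expect roughly 35 to 50% if they count 200 colonies, with some extra scatter from inexperienced pipetting.
- Have them pool the class counts, which shows nicely how larger samples improve precision. Halving the error takes four times as many colonies.
- Keep a set of your own plates sealed in the fridge as a backup for any group whose cross fails.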